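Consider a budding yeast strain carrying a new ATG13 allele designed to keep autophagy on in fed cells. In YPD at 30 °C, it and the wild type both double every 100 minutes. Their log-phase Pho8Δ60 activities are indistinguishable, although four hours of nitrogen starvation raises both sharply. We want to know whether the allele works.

Most people would subtract the wild-type reading and conclude that it fails. However, activated enzyme S forms at flux F and is diluted by growth, so dS/dt = F − S ln 2/T, where T is doubling time. Thus S plateaus at FT/ln 2, here 2.4 hours' worth. Matching T leaves this ceiling intact, whereas starvation removes it.

Therefore, arrest both strains with 200 mM hydroxyurea and compare protein-normalized activity after four and eight hours. Evidence is sparse, so confirm that wild type stays flat and the TORC1 target Sch9 stays phosphorylated.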